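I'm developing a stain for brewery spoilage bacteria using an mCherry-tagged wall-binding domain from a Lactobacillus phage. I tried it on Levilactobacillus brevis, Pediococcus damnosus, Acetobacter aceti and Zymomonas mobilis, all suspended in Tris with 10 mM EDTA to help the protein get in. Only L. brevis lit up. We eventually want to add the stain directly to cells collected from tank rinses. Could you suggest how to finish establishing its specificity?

A cell lights up when a ligand is both reachable and still attached after preparation. EDTA opens outer membranes, but it also releases lipopolysaccharide and can disrupt S-layers. Your three dark species are therefore unresolved, and they might stain in a tank rinse.

1. Divide all four cultures into portions with no EDTA and with 10 mM EDTA. Include Acetobacter and Zymomonas, however unlikely they seem as targets.
2. Start with washed exponential-phase cells and about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4. Incubate for one hour at 37°C and wash twice.
3. Run mCherry alone and a binding-site mutant that you have confirmed fails to stain L. brevis.
4. Score only cells that look intact by phase contrast.

Base your specificity claim on the untreated portions. A species that stains there is a cross-reaction even if EDTA abolishes its signal. A strain that is dark in both has no detectable binding.

Evidence for such losses is limited to one S-layer homology domain, so let these pairs show whether yours behaves similarly.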